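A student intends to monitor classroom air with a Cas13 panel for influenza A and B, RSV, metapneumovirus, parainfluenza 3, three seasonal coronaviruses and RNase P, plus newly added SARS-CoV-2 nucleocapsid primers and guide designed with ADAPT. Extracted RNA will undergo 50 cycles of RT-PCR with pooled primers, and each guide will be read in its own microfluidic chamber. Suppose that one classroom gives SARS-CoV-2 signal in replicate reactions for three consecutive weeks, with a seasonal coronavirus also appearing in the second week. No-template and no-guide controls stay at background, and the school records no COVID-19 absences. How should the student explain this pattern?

The best explanation is that one or more people using that classroom were shedding SARS-CoV-2, with a seasonal coronavirus also circulating in week two.

Cross-reaction of the new guide with the seasonal virus is a poor fit, because SARS-CoV-2 signal appeared in two weeks without it, the sequences differ substantially, and each guide is read separately. Fifty cycles could amplify stray template, but contamination would be unlikely to return to one room for three weeks while sparing the no-template controls. The lack of absences is unsurprising, since childhood infections are often mild, symptomless or untested. The RNA signal does not establish how many people were infected or whether the airborne virus was infectious.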